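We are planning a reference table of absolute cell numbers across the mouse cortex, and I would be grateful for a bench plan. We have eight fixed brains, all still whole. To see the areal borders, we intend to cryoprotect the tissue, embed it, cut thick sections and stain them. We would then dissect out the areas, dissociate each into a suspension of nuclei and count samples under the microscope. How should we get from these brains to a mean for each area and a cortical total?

Section only one hemisphere per mouse, and count the opposite cortex whole to measure your recovery. Regional counts from sectioned, finely dissected cortex can add up to about a quarter or more below the intact count. The blade alone should cost only a few percent, and the rest probably accumulates during trimming and transfer. You can collect every visible piece, skip all washes and still have this shortfall.

1. Define the outer cortical boundaries and decide how to treat white matter. Follow the same rules on both sides, since a mismatch will distort the apparent loss.

2. Remove the cortex from the unsectioned hemisphere in one piece, homogenize it and count its nuclei.

3. Section and stain the other hemisphere, then pool the pieces by area, keeping animals separate.

4. Homogenize each area in a known volume, such as 500 μl containing DAPI. Sample straight from the homogenizer, and multiply concentration by volume.

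5. Calculate F = intact total / sum of regional counts for every mouse.

6. Multiply each area's count by its own mouse's F, and only then average across mice. Publish the raw counts and factors alongside the table.

7. Confirm that F is similar among animals, and compare your intact totals with independent counts that define cortex the same way. The corrected sums must equal the intact totals, so their agreement is no check.

State that you assume symmetric hemispheres and the same proportional loss across areas and cell types. Scaling leaves each area's percentage unchanged and cannot repair selective loss.

If an intact sample is spoiled, use a borrowed factor and mark that animal as an estimate. About 1.4 suits gelatin-embedded mouse cortex cut at 200 μm and finely divided, but support for it is thin, so allow at least 1.25-1.6. A different thickness or coarser dissection needs its own measurement.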